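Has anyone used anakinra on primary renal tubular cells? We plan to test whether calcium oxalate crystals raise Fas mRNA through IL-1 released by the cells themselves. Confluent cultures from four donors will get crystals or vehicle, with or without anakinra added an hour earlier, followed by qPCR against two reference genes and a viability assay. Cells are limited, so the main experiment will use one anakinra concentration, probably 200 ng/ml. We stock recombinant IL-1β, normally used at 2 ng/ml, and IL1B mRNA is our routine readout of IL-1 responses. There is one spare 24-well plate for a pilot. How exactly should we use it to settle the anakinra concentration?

Should anakinra work on these cells? I expect so. Tubular cells respond to IL-1, and anakinra blocks the receptor for both IL-1α and IL-1β. Is 200 ng/ml enough? It is about a hundredfold molar excess over your usual stimulus. That is plausible, but a few free receptors can still signal, so I would test higher doses.

What should the pilot measure? IL1B mRNA is convenient, but your conclusion concerns Fas. The two genes need not share a dose response. A concentration that removes most IL1B induction could leave enough signaling to raise Fas. You would then wrongly call the crystal effect independent of IL-1. Do I even know that IL-1 raises Fas in these cultures? Nothing given shows it. Measuring Fas in the same RNA addresses both gaps.

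Is 2 ng/ml a fair challenge? It probably exceeds what these cells release into the medium. Toxicity also seems a small concern, and your main design already covers anakinra alone and viability.

I would therefore use confluent cells from one donor in six groups of four wells. Give one group vehicle, one IL-1β at 2 ng/ml, and one anakinra alone at 10 µg/ml. Give the other three IL-1β an hour after anakinra at 0.2, 2 or 10 µg/ml. Match the medium and harvest time to the crystal experiment. Measure Fas, IL1B and both reference genes.

Choose the lowest concentration that returns Fas to baseline, provided anakinra alone leaves the cells looking normal. My guess is that 2 µg/ml will suffice, while 200 ng/ml is uncertain. If IL1B rises but Fas does not, the pilot cannot validate a dose for Fas. In that case, use the highest tolerated dose, and recognize that IL-1 alone is unlikely to explain a Fas rise at that time point.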